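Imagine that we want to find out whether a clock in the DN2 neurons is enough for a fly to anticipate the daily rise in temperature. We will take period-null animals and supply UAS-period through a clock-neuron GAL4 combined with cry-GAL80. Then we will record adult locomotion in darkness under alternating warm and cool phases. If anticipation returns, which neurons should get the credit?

Most people would take the driver's cell list, cross off everything that expresses CRY, and credit what remains. But a promoter's name does not tell you where repression works. In the adult brain there is a clock driver, and possibly more, with which cry-GAL80 leaves s-LNvs and DN1as labeled along with DN2s. The s-LNvs are major pacemakers, so restoring their clock by accident could change your whole conclusion.

Begin, then, with nothing crossed off. Put a strong reporter that labels without random selection under your driver, in flies that still make PER. Dissect around ten brains with the repressor and as many without, and leave the microscope settings alone. Use PER and PDF antibodies to identify each group, and count its labeled cell bodies. Inspect them all, because the fifth lateral neuron goes dark in the very flies where those other groups persist.

If only DN2s remain, run the rescue. If another group glows even weakly, move the rescue to a narrower line, such as Clk9M-GAL4 with Pdf-GAL80, and count its cells too.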